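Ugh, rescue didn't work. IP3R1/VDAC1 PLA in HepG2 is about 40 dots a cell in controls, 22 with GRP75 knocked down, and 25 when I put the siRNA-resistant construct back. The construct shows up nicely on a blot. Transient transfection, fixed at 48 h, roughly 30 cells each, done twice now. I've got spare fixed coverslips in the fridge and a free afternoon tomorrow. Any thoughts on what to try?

My first suspicion is that most of the cells you scored weren't transfected. HepG2 often transfect poorly, and a few high expressers can give a lovely blot. Full rescue in just one cell in six would produce your mean of 25.

Tomorrow, stain the spares for the tag, or GRP75 if it's untagged, plus a mitochondrial marker such as TOM20. Include control and knockdown coverslips. An hour or so each for primaries and secondaries will fit the afternoon. Also plot your existing counts cell by cell, looking for a few near 40.

If few cells are positive, repeat the PLA with a tag costain or cotransfected GFP, and score about 50 positive cells against equally marked empty-vector cells over three experiments. Lentivirus is the fallback.

If plenty are positive but the protein isn't mitochondrial, check the construct. An N-terminal tag can block GRP75's targeting sequence, so move it to the C-terminus. If localization is right but expression is very high or the mitochondria look unhealthy, use less DNA.

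If moderate, correctly localized expression still doesn't rescue, allow 72 hours, blot for IP3R1 and VDAC1, and try a second siRNA to check for an off-target effect. For now, 22 versus 25 from two small runs is too little to call the rescue a failure.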